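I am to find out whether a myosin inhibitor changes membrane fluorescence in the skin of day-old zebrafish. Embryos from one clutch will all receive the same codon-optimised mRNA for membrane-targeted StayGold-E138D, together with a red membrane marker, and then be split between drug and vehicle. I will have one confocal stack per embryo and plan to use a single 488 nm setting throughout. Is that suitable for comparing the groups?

Green signal depends on which protein the embryo carries: at this age, membrane-targeted E138D gives about half the signal of mNeonGreen. That would matter if I were swapping proteins and carrying over the old laser power, or comparing groups with different variants. But my drug and vehicle groups carry the very same construct. Its dimness, whatever causes it, applies to both and drops out of the comparison. Changing power between groups would only create a difference of my own making. I will choose one setting that gives clear, unsaturated membranes and use it for every embryo.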